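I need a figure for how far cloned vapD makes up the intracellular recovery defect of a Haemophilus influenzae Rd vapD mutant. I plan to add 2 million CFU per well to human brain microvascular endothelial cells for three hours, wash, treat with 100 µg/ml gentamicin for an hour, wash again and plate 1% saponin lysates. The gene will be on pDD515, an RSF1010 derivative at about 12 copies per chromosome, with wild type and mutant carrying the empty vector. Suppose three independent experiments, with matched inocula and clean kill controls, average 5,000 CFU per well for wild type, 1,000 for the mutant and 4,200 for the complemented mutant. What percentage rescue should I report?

I start with 2 million CFU per well and end with 0.25% of that for wild type, 0.05% for the mutant and 0.21% for the complemented strain. Along the way, most bacteria are washed off, those remaining outside are killed by gentamicin, and the protected ones are released by saponin. Clean kill controls argue against extracellular survivors, and the second wash removes the drug before lysis. Any bacteria left in debris or lost during plating should be a similar fraction for all three strains. The final count combines attachment, entry and survival, which suits a claim about intracellular recovery.

Could carrying about 12 plasmid copies depress the wild-type baseline and flatter the rescue? That would matter if I were comparing against plasmid-free cells, but all three strains carry the same backbone. Its burden is shared, and a common proportional cost cancels in the ratio. Any additional cost of expressing vapD is part of how well this construct rescues, and it is evidently too small to prevent most of the recovery.

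I also wonder whether some complemented bacteria lose the plasmid and go through the assay as mutants. To explain the remaining gap, about a fifth would have to lack it. With a multicopy plasmid, cultures presumably grown under selection and only a few divisions possible in four hours, that seems unlikely. It would also make my figure conservative.

That leaves the arithmetic. The defect is 5,000 minus 1,000, or 4,000 CFU per well, and cloned vapD restores 4,200 minus 1,000, or 3,200. I would report 80% rescue of the intracellular recovery defect, relative to the empty-vector controls, with the spread from the three experiments. The complemented strain reaches 84% of wild-type recovery, but that figure includes the 20% the mutant already achieves, so 80% is the rescue value.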